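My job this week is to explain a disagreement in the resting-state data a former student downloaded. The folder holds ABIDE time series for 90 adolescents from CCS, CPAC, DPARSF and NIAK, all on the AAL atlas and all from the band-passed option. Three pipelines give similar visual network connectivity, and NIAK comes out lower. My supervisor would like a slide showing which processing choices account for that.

Documentation only tells me what was intended. ABIDE's NIAK series are identical with and without the filtering label, while the other three really are filtered. I'll confirm that by fetching both variants and finding each subject's maximum absolute difference, where zero means nothing changed. Then I'll check the spectra for attenuation above 0.1 Hz, using each site's repetition time.

Next I'll recompute the within-subject gaps in z = arctanh(r) with unfiltered series throughout. The slide will show how much survives. Filtering is unlikely to explain a large gap, and other causes remain untested.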